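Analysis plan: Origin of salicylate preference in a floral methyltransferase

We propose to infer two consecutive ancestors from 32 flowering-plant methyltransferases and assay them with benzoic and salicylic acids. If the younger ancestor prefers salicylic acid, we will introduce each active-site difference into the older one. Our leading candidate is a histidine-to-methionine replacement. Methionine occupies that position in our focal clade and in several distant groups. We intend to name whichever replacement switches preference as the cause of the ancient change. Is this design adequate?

The methionine in distant groups suggests repeated evolution, and 32 sequences may be too few to place it. In this enzyme family, H150M reproduces an ancestral shift yet drops off the shift's branch under denser sampling. The shift appears in both reconstructions, and the substitution works in both backgrounds. The likely explanation is that sparse sampling merges independent gains into one early change, although alignment, tree or model differences could also produce the disagreement. Our assays alone would therefore establish only sufficiency.

We will add the following work before ordering genes, allowing hours to days of computing.

1. We will gather all available homologs, including transcriptome sequences, because no safe number is established. We will map the site across them.
2. We will rerun the pipeline unchanged, record the posterior probabilities of histidine and methionine at both nodes, and count independent origins.
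3. We will repeat the analysis with the original 32 sequences and a few random subsets to learn whether placement follows sampling.
4. We will test whether placement survives another plausible tree or model.
5. If placement moves, we will re-estimate both ancestors from the enlarged set and relist the branch's substitutions. This is a workable way forward, though the list remains an inference.
6. We will first assay revised candidates within 10 Å of the substrate that are conserved in most descendants. Such sites have larger average effects in these enzymes, mostly because of one replacement. The filter could miss distant contributors and carries no information about timing.

We will accept the functional shift if differently sampled ancestors agree in phenotype. Methionine will be reported as a likely historical cause only if it produces the shift and stays on the branch with one origin. If it moves later, we will call it sufficient and pursue the revised candidates. If placement is unstable, depends on the tree or model, or cannot be checked, we will report it as sufficient with unresolved timing.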